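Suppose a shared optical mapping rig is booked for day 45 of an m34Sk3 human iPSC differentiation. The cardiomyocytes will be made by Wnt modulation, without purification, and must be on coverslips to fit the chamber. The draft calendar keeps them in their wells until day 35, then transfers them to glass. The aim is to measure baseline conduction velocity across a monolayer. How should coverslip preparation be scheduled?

Start from how a velocity is obtained. The camera records when each patch of cells activates, and velocity is distance divided by the delay between patches. That delay depends on the route the wave takes, so it reflects how the cells reconnected after seeding.

Reconnection depends in turn on age at dissociation. Mixed m34Sk3 cultures moved by day 18 build branched pathways and conduct uniformly. From day 21, perhaps having lost the ability to organise such pathways, they settle into mostly separate clusters and give slow, disordered waves or missed beats. Ten days of recovery does not repair this, so the draft calendar would build a handling defect into the baseline.

Cultures left in their wells keep conducting uniformly as they age, so the late booking is harmless. Two conditions follow: the transfer must fall by day 18, and recording must come at least 10 days afterwards.

Seed the coverslips on day 16, once beating is coordinated, and keep some wells undissociated as controls. Leave the sheets on the glass for 29 days and map on day 45.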